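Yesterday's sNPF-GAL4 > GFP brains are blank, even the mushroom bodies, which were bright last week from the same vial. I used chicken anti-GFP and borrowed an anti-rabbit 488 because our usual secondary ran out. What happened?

The secondary is almost certainly the problem. An anti-rabbit antibody does not recognize chicken IgY, so your primary is probably sitting on the GFP with nothing fluorescent attached. You need an anti-chicken secondary, and there is a good chance you can rescue yesterday's brains.

1. If they are mounted in a glycerol-based medium such as Vectashield, flood the edge of the coverslip with PBS, ease it off and recover the brains. Samples hardened in DPX are easier to replace.

2. Wash three times for 20 minutes in PBS with 0.3% Triton X-100, then block for 30 minutes in 5% normal serum.

3. Incubate in anti-chicken IgY 488 at about 1:500 overnight at 4°C, protected from light. You should not need to repeat the primary or strip the old secondary.

4. Wash three or four times, remount and image with last week's settings. Bright mushroom bodies will confirm the diagnosis.

If nobody has anti-chicken 488, anti-chicken in another free channel will do. Alternatively, borrow a rabbit anti-GFP, apply it at about 1:1000 for one or two nights, and follow with the anti-rabbit you already have. Avoid that route if these brains also contain another rabbit primary, as both would appear in the same channel. While you wait for a replacement, keep the brains in PBS at 4°C in the dark, where they should be fine for several days.

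Native GFP often survives fixation faintly, but it can easily be invisible at settings chosen for an antibody-amplified signal. If restaining fails, put last week's slide on the microscope to check the imaging setup, then look at a freshly dissected, unfixed brain. Glowing mushroom bodies there would point to the primary or the fixation, whereas a dark brain would send you back to the genotype. That last check matters more if the vial is old enough to be producing a second generation, in which the driver and reporter can segregate.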